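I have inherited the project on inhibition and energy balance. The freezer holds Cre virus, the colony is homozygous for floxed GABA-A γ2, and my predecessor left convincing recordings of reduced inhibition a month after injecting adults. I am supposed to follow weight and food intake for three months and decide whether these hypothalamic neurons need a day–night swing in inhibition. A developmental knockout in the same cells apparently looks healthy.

What will be left of these neurons at three months? Adult γ2 deletion can look clean at four weeks and kill cells by eight to twelve. Recordings sample only survivors, and the developmental knockout may have compensated, so neither reassures me. I should look up the region's lesion phenotype and list it among my predictions.

I need extra mice at weeks four, eight and twelve for cleaved caspase-3 and neuron counts that do not rely on the viral reporter. Wild types given Cre will reveal vector toxicity. The evidence for degeneration is mostly qualitative and from one nucleus, so I must find our own time course. I will start physiology early and compare onsets. If cells die, I cannot credit late obesity specifically to altered signaling.

Deletion also removes much of the inhibition, whereas my question concerns its timing. I will cross in a Rosa26 lox-stop-lox γ2 copy and inject adults. Before interpreting that group, I want constant, near-normal protein at four times of day, inhibitory currents without a day–night difference, and living cells at the endpoint.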